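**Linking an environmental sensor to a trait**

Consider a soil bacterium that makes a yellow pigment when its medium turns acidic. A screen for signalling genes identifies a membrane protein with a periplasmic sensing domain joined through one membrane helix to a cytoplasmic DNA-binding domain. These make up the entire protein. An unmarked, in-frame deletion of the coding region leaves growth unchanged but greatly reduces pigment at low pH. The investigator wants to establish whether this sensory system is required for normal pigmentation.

Complement the existing mutant and judge the requirement from the defect and its rescue. One deletion is sufficient for this system.

More is needed when sensing and regulation are divided between a histidine kinase and a separate response regulator. Removing either leaves the other unpartnered, and inappropriate phosphorylation may then create a defect that loss of the whole system would not. Because complementation also restores the partnership, it cannot expose that error, and a mutant lacking both proteins must be tested.

The protein described here carries its own sensing and DNA-binding domains and has no kinase or receiver domain. It is a one-component regulator, so the deletion removes input and output together. The standard procedure applies.

First, verify the deletion by sequencing. Next, reintroduce the gene with its native promoter, preferably in one copy at a neutral chromosomal site, since excess regulator can distort the response. Introduce the corresponding empty vector into the wild type and the mutant.

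Grow independent cultures of these three strains side by side in buffered acidic and neutral media. Harvest them at the same growth stage, extract the pigment, and divide its blank-corrected absorbance by the amount of biomass extracted. Estimate the differences between strains with confidence intervals, judging them against a previously chosen threshold for a meaningful reduction.

A clear loss of pigment that is reversed by the restored gene shows that the sensor is required for normal pigmentation under the tested conditions. Failure to rescue calls for checking expression of the construct, effects on neighbouring genes and possible secondary mutations. Successful rescue does not show that the protein binds the pigment genes' promoters directly, which is a question for a separate experiment.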